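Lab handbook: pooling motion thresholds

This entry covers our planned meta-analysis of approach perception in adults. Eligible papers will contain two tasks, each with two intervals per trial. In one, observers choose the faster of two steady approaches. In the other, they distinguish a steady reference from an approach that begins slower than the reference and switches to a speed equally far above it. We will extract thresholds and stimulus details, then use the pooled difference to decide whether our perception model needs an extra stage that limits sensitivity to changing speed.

1. Establish what each change threshold measures, and halve any that give the whole switch. A switch from V − d to V + d has size 2d, but differs from the reference V by only d. Entered whole, it makes equally sensitive observers appear roughly 1.4 to 2 times worse. This step matters most, because pooling cannot average away a bias that papers share.

2. Undo any percentage scaling before converting. If a paper gives w, the whole switch divided by its starting speed, use d/V = w/(2 + w). A value of 0.50 thus becomes 0.20.

3. Extract the steady-task threshold Δ, the test speed minus V, at the same accuracy as d. Different accuracy criteria would create a gap of their own.

4. Pool log(d/Δ) and convert the estimate and its confidence interval back to a ratio. Prefer thresholds from the same observers, so that differences between people do not pass for differences between tasks.

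5. Present the pooled whole-switch ratio as a labelled second analysis. Readers need both, since for adults viewing upward looming steps, the deficit seen with 2d is no longer evident with d.

6. Record whether base speed was fixed or varied widely between intervals, and keep those designs apart. With a fixed reference, the likeliest strategy is comparing how fast the approaches begin or finish, although wasteful use of the switch can also yield a ratio near 1. Performance that withstands wide variation points to use of the switch.

7. Match the wording to the result. With an interval spanning 1, it is safe to write, "On the between-interval scale, we found no evidence that change detection is poorer." Writing "Sensitivity is identical in the two tasks" goes too far.

8. Treat these thresholds as grounds for the extra model stage only when pooled d/Δ is reliably above 1.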